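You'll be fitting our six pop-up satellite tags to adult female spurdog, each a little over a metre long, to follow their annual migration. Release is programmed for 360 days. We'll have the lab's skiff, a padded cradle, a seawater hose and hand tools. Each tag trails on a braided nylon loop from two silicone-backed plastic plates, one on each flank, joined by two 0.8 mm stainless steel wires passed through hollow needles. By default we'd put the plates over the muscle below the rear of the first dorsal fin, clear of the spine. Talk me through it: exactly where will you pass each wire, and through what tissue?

Let's start with what the wires must withstand. The tag's drag and buoyancy are modest, but it tugs with every tailbeat, and at roughly one beat every second or two we accumulate some 15 to 30 million cycles in 360 days.

We can avoid the vertebral column and body cavity by staying high, which matters in females that may be pregnant. The cradle and hose cover support and ventilation. Silicone spreads the plates' pressure on the skin, and two wires stop them rotating. But the plates do little to resist a rearward pull, so that load still bears on two 0.8 mm tracks.

At the default position, those tracks run through skin and muscle. Shark skin is tough, but living soft tissue yields under a thin, moving wire, and over months we can expect the wires to migrate. With only six tags, each early loss costs us a large part of the annual picture.

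So we want something firmer nearby. In spurdog, the first dorsal fin is supported by a broad basal cartilage immediately behind the spine, extending down into the back. Further aft and higher up, we meet smaller cartilages and then flexible fin rays, which can split. The spine itself is hard and could crack, whereas the basal plate should take a hollow needle by hand.

We therefore move the plates forward and up onto the fin base. We pass the first wire horizontally, about a centimetre behind the spine where the fin meets the back, and the second parallel to it, one to two centimetres further aft. Each crosses skin, a thin layer of muscle and connective tissue, basal cartilage, and the same layers on the far side. Those distances are my anatomical estimates, so we confirm them on a similarly sized carcass before drilling the plates.

Muscle alone carries a substantial risk of shedding before day 360, so we anchor both wires through the basal cartilage.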